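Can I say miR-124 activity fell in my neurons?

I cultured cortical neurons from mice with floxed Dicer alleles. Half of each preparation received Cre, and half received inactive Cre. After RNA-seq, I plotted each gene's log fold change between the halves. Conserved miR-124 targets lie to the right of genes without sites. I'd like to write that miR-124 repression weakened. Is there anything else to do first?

The usual reading is that higher targets mean less miRNA, and its flaw appears when "higher" means above other genes in the same sample. In that setting, only downward shifts are informative. Upward-shifted sets belong to miRNAs about as abundant as those with no shift, and may simply reflect the kinds of genes that have long, GC-poor 3′UTRs.

Your axis, however, shows fold change between halves of one preparation. A gene that is naturally highly expressed contributes that baseline to both halves, and it divides out. Your interpretation is the appropriate one.

Finish the analysis normally. Fit the fold changes with preparation as a blocking factor, then run a one-sided Mann–Whitney test of targets against expressed genes without sites. Check that the shift appears in each preparation and exceeds that of random sets with comparable UTR lengths. Confirm by RT-PCR that mature miR-124 declined, since it can persist after Dicer deletion.

If those checks hold, write that the rise indicates weakened repression, adding that Dicer loss also affects other miRNAs sharing those targets.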